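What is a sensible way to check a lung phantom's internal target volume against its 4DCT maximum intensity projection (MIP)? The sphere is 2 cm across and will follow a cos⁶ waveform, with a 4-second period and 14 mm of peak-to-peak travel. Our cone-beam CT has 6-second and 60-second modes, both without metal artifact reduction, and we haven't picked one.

Motion that favours one end of its path calls for some thought, because a quick scan can reduce rarely occupied positions to faint smears. For your sphere, that takes a large excursion. From 15 mm amplitude, the contour collapses to about 1.2 times the static volume, leaving 40% of the MIP or less.

Your amplitude is half of 14 mm, or 7 mm. The loss is abrupt, and up to 10 mm the envelope is complete. Use the 6-second mode, threshold at −600 HU, and remove artifacts in a fixed lung window. Expect roughly 8 cc, and compare it directly with the MIP.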